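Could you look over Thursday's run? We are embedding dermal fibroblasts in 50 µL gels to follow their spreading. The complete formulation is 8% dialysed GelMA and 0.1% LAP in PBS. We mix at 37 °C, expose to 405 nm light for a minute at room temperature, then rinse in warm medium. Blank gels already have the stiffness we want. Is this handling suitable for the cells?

Go ahead as written. Curing and washing at 4 °C matter when an ink contains a small toxic monomer such as dimethylacrylamide, which can stay largely free after gelation and harms warm cells much more. Your only polymerisable ingredient is dialysed GelMA, so that hazard is absent. Adding a chilling step could also raise the stiffness you have already tuned, which would mean controlling its duration and remeasuring. Use freshly harvested cells, keep your room-temperature exposure and warm rinse, and follow viability and spreading on days 0, 1 and 7.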